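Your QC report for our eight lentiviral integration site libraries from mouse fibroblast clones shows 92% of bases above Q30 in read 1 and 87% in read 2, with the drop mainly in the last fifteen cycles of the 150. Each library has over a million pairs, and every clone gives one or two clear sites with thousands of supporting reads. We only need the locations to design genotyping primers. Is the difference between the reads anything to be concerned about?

No, that difference is normal for paired-end Illumina sequencing, and both figures are good for 150-cycle reads. Read 2 usually scores a little lower because it is sequenced later, after the clusters have been regenerated, and quality falls towards the end of a read as molecules in each cluster drift out of step. With thousands of reads supporting each site, scattered errors in the last fifteen bases won't change your locations. There is no need to resequence or repeat the analysis.

You can go ahead and design the primers from the mouse reference sequence, using the same genome build as the report. For each site, place one genomic primer on either side of the insertion, roughly 150 to 300 bases away, and add an outward-facing vector primer, taking the provirus orientation into account. The genomic pair detects the unoccupied allele, while the vector primer and its facing genomic partner detect the junction. Aim for melting temperatures near 60 °C and products that differ by at least 100 bases so they separate easily on a gel. Avoid annotated repeats, and check specificity with Primer-BLAST.

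Try each pair separately on its clone and on parental DNA before combining them. The junction band should appear only in the clone, and most clones will also give the unoccupied band because the insertion is on just one chromosome copy. For clones with two sites, give each site its own assay.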